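If a sugar chain survives a galactose-removing enzyme, an analyst naturally concludes that it has no terminal galactose. But some zebrafish chains end in a double galactose that resists the usual enzyme, and it takes structural analysis to reveal them.

Oceanographers likewise find apparently empty diatoms when the symbiont inside fluoresces red, for unknown reasons, instead of its customary orange. They crush the cells and identify it by shape. In both fields, progress comes from looking for a different feature.

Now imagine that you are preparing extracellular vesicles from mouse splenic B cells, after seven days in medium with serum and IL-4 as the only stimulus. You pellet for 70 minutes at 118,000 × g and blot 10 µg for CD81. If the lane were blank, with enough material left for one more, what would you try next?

Again, everything hangs on one sign, and a sample without that sign looks just like no sample. CD81 is your enzyme test or your orange light, and believing it could mean throwing away real vesicles. The analogy can't supply a mechanism or choose the replacement, though. You simply have to know.

With IL-4 alone, CD9 is reliably detected, while CD81 and CD63 are not. Strong CD81 comes with lipopolysaccharide, and strong CD63 with that plus IL-4. So spend your last 10 µg on CD9, in non-reducing buffer. Include processed cell-free medium, because serum can supply CD9, and look for a clearly stronger band at 22–27 kDa.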